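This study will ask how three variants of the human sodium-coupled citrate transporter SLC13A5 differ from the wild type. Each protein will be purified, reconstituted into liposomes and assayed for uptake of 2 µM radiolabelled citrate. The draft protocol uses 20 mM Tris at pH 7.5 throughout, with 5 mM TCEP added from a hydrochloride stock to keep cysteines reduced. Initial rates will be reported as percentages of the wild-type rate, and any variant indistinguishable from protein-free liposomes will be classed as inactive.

The reductant will be tested before any variant is classified. In liposomes containing the cysteine-free form of VcINDY, a bacterial member of the same family, 5 mM TCEP abolishes succinate uptake. The suspected cause is that TCEP, with its three carboxylates, binds at or near the substrate site. Whether SLC13A5 is inhibited is unsettled, but if it is, working variants could sink to background and be called inactive. Protein-free liposomes alone would not expose that error.

1. We will measure the pH of each complete buffer, since TCEP hydrochloride can overwhelm 20 mM Tris. If the stock acidifies the buffer, a neutralised stock will replace it.
2. We will divide wild-type material before purification. One half will receive 5 mM neutralised TCEP during purification, liposome preparation and assay. The other will receive none.
3. We will match pH, sodium and potassium between the halves, counting any ions added during neutralisation. Each condition will have its own protein-free control.
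4. We will subtract the control counts, fit the linear part of each time course, and divide the slope by the amount of incorporated protein.
5. If both halves are active and agree within replicate scatter, we will keep 5 mM neutralised TCEP. Two inactive halves will not count as agreement, and will send us back to troubleshoot the preparation.
6. If TCEP lowers the rate, we will omit it, provided the protein does well without a reductant. Otherwise, we will repeat the comparison with 0.5 mM TCEP or 0.5 to 5 mM β-mercaptoethanol. Both fully preserve uptake by cysteine-free VcINDY, which makes them the first candidates to try here.

Relative activity will be 100 times the variant's corrected rate divided by the wild type's. All four proteins will be prepared and measured in the one condition that passes, at an identical reductant concentration.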